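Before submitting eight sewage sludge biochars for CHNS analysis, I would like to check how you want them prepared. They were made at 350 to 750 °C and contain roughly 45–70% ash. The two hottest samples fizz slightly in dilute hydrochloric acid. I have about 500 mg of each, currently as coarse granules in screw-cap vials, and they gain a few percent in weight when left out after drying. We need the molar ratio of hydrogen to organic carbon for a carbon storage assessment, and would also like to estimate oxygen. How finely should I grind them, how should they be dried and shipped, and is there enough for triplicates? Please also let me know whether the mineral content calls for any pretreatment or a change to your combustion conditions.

Yes, 500 mg is enough for triplicates, at typically 2 to 5 mg per run.

- Grind each whole sample below about 100 µm, dry overnight at 105 °C, and ship tightly capped with desiccant. Request redrying before weighing, since moisture inflates hydrogen.
- Fizzing indicates carbonate, so measure organic carbon on all eight after HCl treatment in silver capsules. Alternatively, subtract separately measured inorganic carbon. Take hydrogen from untreated portions.
- Request extra oxygen and a combustion aid, such as tungsten trioxide, for this much ash.
- Reserve 200 mg for ashing, and report the temperature used.

Molar H/Corg is 11.92 times %H divided by %organic C. Estimate oxygen by subtracting ash, C, H, N and S from 100%, all on a dry basis, though mineral changes during ashing make this rough.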